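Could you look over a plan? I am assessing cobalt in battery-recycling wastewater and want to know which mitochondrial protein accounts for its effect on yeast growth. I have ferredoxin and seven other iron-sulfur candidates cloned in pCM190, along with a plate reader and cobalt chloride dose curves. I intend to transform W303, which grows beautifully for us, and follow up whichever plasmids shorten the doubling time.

A plasmid shortens doubling time when it replenishes something the metal has made scarce. Cells with reserves may show nothing. Under copper, added ferredoxin benefits Hap1-defective BY4741, but neither W303 nor BY4741 with HAP1 repaired. That evidence is narrow and may not transfer to cobalt, so start with a pilot.

1. Put ferredoxin and empty vector into both BY4741 and W303. Avoid antioxidant mutants, in which protection can vanish or become sensitivity.
2. Use supplemented yeast nitrogen base with 2% glucose and no doxycycline. For each host, find a cobalt dose that clearly slows growth without halting it.
3. Grow from OD600 0.1 at 30°C, with and without cobalt, on three separate occasions. Compare ln(2)/doubling time against empty vector. Watch for harm too, since extra ferredoxin worsens superoxide stress.
4. Screen in whichever host shows protection. If neither does, or you need W303, try weakened alleles at a barely inhibitory dose.
5. Confirm cobalt-dependent iron-55 loss from each hit before calling it a target.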